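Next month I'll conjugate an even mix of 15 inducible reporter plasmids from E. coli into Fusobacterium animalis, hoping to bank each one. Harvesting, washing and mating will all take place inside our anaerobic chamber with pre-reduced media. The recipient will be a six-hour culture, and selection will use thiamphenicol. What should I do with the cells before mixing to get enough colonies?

Oxygen is what most people would ask about, but working entirely in the chamber takes care of it.

The open question is how to condition a recipient that rarely accepts a plasmid. No one stress suits all bacteria, so a popular choice may add a step without adding colonies. For your species, a quarter of an hour at 42°C appears to be such a choice. At the unassisted rate of 10^-8 to 10^-7, even 100 million recipients give ten colonies at best, too few for your bank.

Instead, suspend the washed recipient in 12% ethanol for 15 minutes, wash it free of ethanol, and only then add donor. Expect about four times the efficiency if your strain resembles the single one behind this unexplained effect. Confirm that against heated and untreated portions, judging by colonies per mating. You need roughly 86 independent transconjugants for a 95% chance of all 15, so provide about nine billion recipients unless your own counts justify fewer.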